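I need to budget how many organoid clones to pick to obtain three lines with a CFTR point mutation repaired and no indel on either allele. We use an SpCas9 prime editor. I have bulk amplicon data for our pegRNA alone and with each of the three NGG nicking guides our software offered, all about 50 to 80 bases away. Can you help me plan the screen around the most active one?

Budgeting now could lock you into discarding clones with avoidable indels, because all three guides also nick unrepaired DNA.

First search the repaired sequence, opposite the pegRNA protospacer, allowing both NAG and NGG PAMs. You want PE3b guides, where repair changes the protospacer or creates the PAM, delaying the nick. SpCas9's weak NAG activity can suffice, although evidence is scant. Pilot any hits against the pegRNA alone, requiring more repair with few indels, and fall back on your existing guides only afterward. Then size the screen using the winner's repair and indel rates.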